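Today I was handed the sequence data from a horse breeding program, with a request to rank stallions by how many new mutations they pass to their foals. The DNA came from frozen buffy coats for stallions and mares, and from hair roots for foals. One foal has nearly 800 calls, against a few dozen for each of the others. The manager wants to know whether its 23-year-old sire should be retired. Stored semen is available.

I need to see first whether those calls bunch together on one chromosome. Buffy coat only tells me about white blood cells. If most of a parent's white cells descend from one that shed a chromosome segment, I could be counting hundreds of ordinary inherited alleles as mutations. Resampling the foal would get me nowhere, since it carries them either way, and tracing them to the sire would fit both explanations.

If there is a bunch, I will compare both parents' heterozygosity across it with the other horses', then look for the odd alternate read in whichever parent runs low. I should not assume it is the stallion, or dismiss the idea because depth passed.

I don't know how common this is in horses, and inbreeding also lowers heterozygosity, so I want a second tissue. His semen or the mare's hair roots should reveal the missing alleles.

After that I will mask the affected stretch and count again. If the number matches the parents' ages, these data give me no reason to retire him.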